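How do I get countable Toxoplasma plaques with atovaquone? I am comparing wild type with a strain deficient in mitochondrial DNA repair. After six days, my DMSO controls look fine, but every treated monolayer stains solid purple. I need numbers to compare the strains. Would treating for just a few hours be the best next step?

Incubate longer instead, because a brief treatment measures recovery after washout. Repair mutants can survive continuous atovaquone while growing too slowly to make plaques in six days. Add drug after 4–5 hours of invasion and keep it there. Check a spare plate on days 5 and 7, when clusters of healthy vacuoles will reveal survivors. Fix DMSO plates on your normal schedule and both strains' treated plates at about day 12, then divide each treated count by its control. Evidence for that day is limited, so confirm it on your spare.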